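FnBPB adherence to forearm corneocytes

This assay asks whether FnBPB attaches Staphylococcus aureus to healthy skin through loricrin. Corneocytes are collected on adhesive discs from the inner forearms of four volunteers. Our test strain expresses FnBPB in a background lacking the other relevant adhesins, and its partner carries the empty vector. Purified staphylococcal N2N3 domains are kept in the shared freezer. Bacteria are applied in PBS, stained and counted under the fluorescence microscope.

The customary blocker is FnBPB's own domain, but it can produce clumps while leaving adherence unchanged, falsely suggesting that loricrin is irrelevant. Bound domain may link to FnBPB on the bacteria, and PBS without added zinc does not prevent the clumping.

1. Make ClfB N2N3 the principal blocker. This choice matters most, because it covers loricrin without coating the skin in FnBPB.
2. Split each volunteer's discs among ClfB, FnBPB, ClfA and buffer. Splitting controls for donor variation, and nonbinding ClfA reveals nonspecific effects.
3. Apply 6 µM protein for 40 minutes at room temperature, then wash to remove free domain.
4. Add bacteria for one hour at 37 °C, including the empty-vector strain to measure background.
5. Score ten or more cells per condition on coded slides to avoid bias. Calculate 100 × treated mean / buffer mean per volunteer, and record the proportion of bacteria in clumps, which totals conceal.
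6. Read both measures together. Inhibition by ClfB alone supports shared ligands without singling out loricrin. Level counts without clumps call for an activity check and titration. Level counts with clumps suggest bridging, which remains unconfirmed, so compare capture of both strains on immobilised FnBPB domain.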